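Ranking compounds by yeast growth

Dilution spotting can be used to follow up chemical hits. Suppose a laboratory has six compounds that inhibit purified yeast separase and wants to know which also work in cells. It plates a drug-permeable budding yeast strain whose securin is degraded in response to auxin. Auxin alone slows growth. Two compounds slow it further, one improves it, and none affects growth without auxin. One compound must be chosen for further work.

The compound that improves growth may be the true inhibitor. Choosing the most harmful assumes that the cells lack separase activity, yet incomplete securin removal can leave them with too much.

Establish the direction by plating the strain on auxin with either a centromeric copy of wild-type separase, ESP1, or empty vector. If additional separase reduces growth, inhibition should restore it. Otherwise, this rule cannot be used. Because the logic comes from mutant alleles, its extension to compounds needs checking. In particular, confirm by immunoblot that the rescuing compound does not simply block securin degradation.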